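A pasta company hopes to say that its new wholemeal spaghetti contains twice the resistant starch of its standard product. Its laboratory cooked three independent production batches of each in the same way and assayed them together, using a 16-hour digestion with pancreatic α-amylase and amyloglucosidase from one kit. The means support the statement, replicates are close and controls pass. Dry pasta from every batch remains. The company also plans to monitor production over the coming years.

**Question 1. Why might the statement fail when another laboratory checks it?**

That laboratory may use another α-amylase lot. In wheat wholemeal, this change alone can double the reading, even at equal labelled activity, while kit controls and purified starch scarcely respond. The size of the shift depends on the flour, so testing two products together does not guarantee a reproducible ratio. The evidence is slim and does not extend to cooked foods, so the company must check its own spaghetti.

**Question 2. What should be done before the statement is approved?**

Repeat the comparison with two recorded lots, reserving enough of each. Use at least three independent batches per product, cook and homogenise them identically, and divide each preparation between the lots. Hold every other reagent constant and express results per unit dry weight. Include kit controls and stored normal and high-amylose reference wholemeals in every run.

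Calculate the ratio of new to standard spaghetti for each lot. If the ratios differ, report them separately and claim only what both justify. That might be "more resistant starch", or it might be no advantage at all.

To trace a discrepancy, test the source wholemeals and starch purified from the same grain with both lots. Agreement for starch but not wholemeal suggests a matrix effect. It does not identify the accurate lot, and the starch figure cannot represent the food.

**Question 3. How should later enzyme purchases be handled?**

Before the working lot runs out, compare it with its replacement on identical samples over several runs. For each product, take ln(replacement result/working result) per run. Calculate the mean and its confidence limits, then exponentiate them to obtain that product's lot factor and interval. A common correction is acceptable only if the products' factors agree. If they do not, or no old enzyme remains, reassay retained samples together. Treat records without a lot number as not directly comparable.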